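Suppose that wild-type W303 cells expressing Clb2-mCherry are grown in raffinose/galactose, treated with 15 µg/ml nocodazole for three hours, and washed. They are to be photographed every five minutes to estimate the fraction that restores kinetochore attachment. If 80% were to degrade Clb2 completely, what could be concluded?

The measurement lies downstream of the event of interest. It can stand for that event only if no other route leads to it, and a gradually weakening inhibition may offer another: escape by chance.

Clb2 loss reports APC/C activation. This can follow full attachment, or precede it, probably because a few remaining unattached kinetochores sustain only a fragile arrest. Adding both routes together overstates recovery.

One may conclude only that 80% activated APC/C and cleared Clb2. After this treatment, about 60% of such cells begin with Mad2 still localized, so satisfaction would be overcounted roughly 2.5-fold, and the true share might be nearer a third of all cells. To measure it, film Mad2-GFP as well, starting in G1. Score localization at the onset of sustained Clb2 decline against 1.1 times the highest G1 index, and report satisfied, slipping, partially degrading and arrested cells separately.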